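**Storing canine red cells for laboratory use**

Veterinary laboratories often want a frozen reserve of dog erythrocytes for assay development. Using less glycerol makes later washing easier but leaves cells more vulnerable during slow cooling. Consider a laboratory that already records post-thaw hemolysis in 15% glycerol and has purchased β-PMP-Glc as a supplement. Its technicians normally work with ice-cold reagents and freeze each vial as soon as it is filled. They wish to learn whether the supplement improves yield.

Give the cells 10 minutes with the supplement at room temperature before cooling, and then verify that interval. In red cells, 110 mM β-PMP-Glc can raise integrity by 10–20 percentage points after a brief warm exposure, yet lower it equally far when exposure is cold or omitted. Customary cold handling can therefore reverse the conclusion.

The supporting evidence is limited, and the canine optimum must be found directly. Prepare warm and cold series lasting 0, 5, 10 and 30 minutes, pairing every vial with a glycerol-only vial. Vary concentration upward and downward as well. Protection is not proportional to dose, and halving it can turn a gain into a loss.

Seed ice at −5°C, wait five minutes, and lower the temperature by 1°C/min to −50°C before storing at −80°C. Thaw at 37°C. Percent hemolysis is 100 × (1 − hematocrit fraction) × supernatant hemoglobin / total hemoglobin, and integrity is 100 minus this value. Adopt the condition that most exceeds its control without raising methemoglobin. Success here does not qualify the cells for transfusion.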